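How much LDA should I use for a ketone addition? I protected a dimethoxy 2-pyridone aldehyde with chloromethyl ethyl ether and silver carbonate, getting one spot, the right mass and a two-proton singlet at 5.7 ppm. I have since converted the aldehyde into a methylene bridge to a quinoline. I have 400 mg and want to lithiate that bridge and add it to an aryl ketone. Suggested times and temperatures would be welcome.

Run a carbon spectrum first, because your protecting group is probably on nitrogen. Silver usually directs alkyl halides to oxygen, but with this reagent it can give solely the N-isomer, which low-polarity solvents also favour. Your mass and singlet fit either compound. The protecting group's acetal-type methylene carbon appears near 91 ppm on oxygen and is expected at 71–78 ppm on nitrogen.

The N-isomer can turn the usual wine-purple with LDA yet give no adduct, so if you have it, redo the protection before tuning the lithiation. Stir unprotected pyridone in dry DMF (0.3 M) with DIPEA (2 equivalents) and chloromethyl ethyl ether (3 equivalents, a volatile carcinogen) for 3 hours at room temperature. Add water, extract with ethyl acetate and separate on silica, starting with 9:1 hexanes/ethyl acetate. Expect roughly 4:1 O to N, but precedent is narrow, so check a small portion by crude NMR.

Treat the confirmed, bridged O-ether with 1.2 equivalents of LDA in THF at −78 °C for 90 minutes, then allow 5 hours with the ketone.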